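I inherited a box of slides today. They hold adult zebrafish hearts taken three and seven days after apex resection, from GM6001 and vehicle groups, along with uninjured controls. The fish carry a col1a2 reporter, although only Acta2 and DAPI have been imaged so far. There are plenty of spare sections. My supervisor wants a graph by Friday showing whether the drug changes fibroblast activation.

Above all, I need to image the reporter together with Acta2. In this model, the drug brings out interstitial Acta2+ cells that lack the col1a2 reporter, so I could assign virtually the entire increase to the wrong population. Low Acta2 in the vehicle hearts would fool me too, because these fibroblasts activate with no detectable gain in acta2.

I'll include fli1a to distinguish endocardium, which also expresses col1a2. That matters when endothelial cells make up nearly half the uninjured ventricle. Vessel walls will confirm that my antibody works, but won't enter the tally.

For each heart, I'll sort roughly 650 cells by whether they carry the reporter, Acta2, both or neither. Then I'll calculate both/(both + Acta2 alone). I anticipate nearly zero, though the evidence is narrow and my counts must decide. A second fibroblast marker will check for cells the reporter misses.

Friday's graph should show fibroblast abundance, with postnb and fn1a/b measured inside fibroblasts on the spare sections. Acta2 gets a separate panel, without any "myofibroblast-like" label.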